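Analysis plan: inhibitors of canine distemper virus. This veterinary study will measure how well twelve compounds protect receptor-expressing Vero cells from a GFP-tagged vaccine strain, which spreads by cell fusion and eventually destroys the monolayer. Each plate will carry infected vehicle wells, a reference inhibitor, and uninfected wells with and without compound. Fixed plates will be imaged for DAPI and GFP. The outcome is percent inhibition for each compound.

Syncytia will be detected from nuclear arrangement, independently of fluorescence from the reporter. Dying fused cells may remain attached after losing GFP, and a GFP gate would classify them as uninfected. This would probably affect vehicle wells most and understate protection. Because the evidence comes from mouse hepatitis virus in L929 cells, we will establish the timing and extent in our own cultures.

1. A pilot will follow GFP, brightfield appearance and Annexin V over time. Assay plates will be fixed at or slightly before maximum GFP.
2. Nuclei will be segmented with size limits that retain large aggregates.
3. GFP-positive area will be measured above a threshold derived from uninfected wells.
4. Closely spaced nuclei will be merged using only DAPI, and clusters will be filtered by area or nuclear count. Cutoffs must recover hand-annotated syncytia, both bright and dark, and yield almost none in uninfected wells of matching density.
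5. Nuclear count, GFP area, syncytium count and cluster area will be reported per imaged area. Cluster area is included because counts can fall when syncytia join.
6. The summary score will be the fraction of nuclei inside either mask, each counted once. If clustered nuclei cannot be resolved, DAPI-positive area will replace counts throughout.
7. Inhibition for each infection measure will equal 100 × (vehicle − treated) / (vehicle − uninfected), using control means from the same plate.
8. Mask overlays will give the share of GFP-negative syncytia in every condition.

A compound will be considered active if it lowers GFP area and syncytia while maintaining cell number, a pattern we will confirm with the reference inhibitor. Weak GFP with plentiful syncytia will be flagged as possible advanced infection or quenching, and weak GFP with sparse nuclei as possible toxicity or detachment. Compound-only wells will reveal drug-induced clumping. Detached cells cannot be recovered by this analysis.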